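In mice reporting a passive whisker deflection by licking a "yes" or "no" port, acutely silencing primary somatosensory cortex on one side biases their answers. Silencing contralateral to the stimulus produces fewer "yes" reports, and ipsilateral silencing produces more, even without a stimulus. Using the ipsilateral side as a neutral control therefore exaggerates the deficit, and a raised threshold cannot be read simply as lost sensation. Silencing both sides together largely cancels the bias. Results differ between labs, so check for this pattern in your own preparation.

The effect is mainly a shift in the yes/no decision. Simple sensory loss cannot explain it, and it follows the answer's meaning when the lick ports are reversed. One possible explanation is an imbalance between the two superior colliculi. Another is that mice compare the two cortices, so silencing one offsets the evidence itself.

For any detection experiment with one-sided silencing:

1. Compare contralateral and ipsilateral silencing each with interleaved laser-off trials, across amplitudes that include zero and near-threshold values. One target per session, with light on 50% of trials, is workable.

2. Run a control with the light visible but blocked from the brain, and confirm suppression by recording. Strong stimuli can leave residual activity, so spared performance does not prove the area dispensable.

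3. If ipsilateral silencing shifts reports, add bilateral silencing and see whether the bias cancels. Map both targets and match the light per site. With halorhodopsin, two fibres over thinned skull at 30 mW each, lit throughout the trial, work.

4. Report raw response curves, false alarms and d′, which is z(hit rate) − z(false-alarm rate). Threshold mixes bias with sensitivity, and the fitted psychometric slope is an unreliable measure of sensitivity here.

5. Train a separate group with reversed ports to distinguish decision bias from a preferred lick direction.

Bias does not exclude a sensory role: contralateral silencing also lowers d′ near threshold. There is weak evidence of a modest near-threshold loss with bilateral silencing too, but that loss is not a validated measure of the area's sensory contribution.

The contralateral bias also occurs in go/no-go detection, but ipsilateral and bilateral effects there aren't established. Nor is the pattern established for discrimination or other senses, so check in all three.

Use the ipsilateral side as a control only if confirmed suppression leaves "yes" reports and false alarms unchanged, with narrow confidence intervals. If they shift, treat it as an experimental condition and run bilateral silencing before attributing the contralateral deficit to lost sensation.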